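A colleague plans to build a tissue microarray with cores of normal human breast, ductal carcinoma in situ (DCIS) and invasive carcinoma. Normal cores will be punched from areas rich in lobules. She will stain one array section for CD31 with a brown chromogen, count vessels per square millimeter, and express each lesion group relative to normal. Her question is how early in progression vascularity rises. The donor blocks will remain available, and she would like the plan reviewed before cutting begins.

The standard single-stain count assumes that CD31 reveals vessels equally well in every core, and here that can fail. Normal lobules have CD36-rich capillaries that can show no CD31 or von Willebrand factor. Invasive carcinoma vessels are CD31-positive and largely CD36-negative, and those around DCIS span both patterns. A shift in markers could thus pass for early vessel growth.

Could the unstained capillaries still have some CD31? My bet is that many do, at levels her stain would not pick up. Could pericytes be supplying CD36 signal? Perhaps some of it, so she should score whole vessels.

Experience differs across labs, and her first job is a small pilot on donor blocks. She should co-stain a few normal and carcinoma sections for CD36, laminin and CD31, using her planned CD31 detection and a more sensitive version. A CD36-only structure qualifies when it has a laminin sheath and at least one of a lumen, single-file red cells or continuity with a CD31-positive vessel. She should then compare CD31 counts with either-marker counts, taking care to look inside lobules.

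If vessels are being lost, the first thing to try is staining both markers on one array section. She should set thresholds from controls without primary antibody, discard adipocytes by morphology, and use vimentin to exclude CD31-positive plasma cells. Each validated vessel counts once, pericytes included. Stroma within and between lobules should be scored separately, with CD36-only, CD31-only and double-positive shares reported beside total density.

For each group, m is the number of CD36-only vessels divided by all vessels. Provided the pair of markers finds every vessel, CD31 alone inflates a lesion-to-normal ratio by (1 − m in lesion) / (1 − m in normal).

I would approve CD31 alone if one pilot condition finds nearly all validated capillaries and is used on every core. Failing that, she should score the array with both markers.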